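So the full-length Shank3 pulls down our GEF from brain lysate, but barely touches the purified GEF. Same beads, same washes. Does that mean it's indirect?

Not necessarily. A bridging protein is a good possibility, but you'd see the same if the purified GEF lacked a modification, was autoinhibited or misfolded, or had lost its binding site.

Check the construct first. Some GEFs, such as βPIX, bind the Shank PDZ domain through their extreme C terminus, so a C-terminal tag, truncation or different splice isoform can abolish binding. If that applies, use the brain isoform with an N-terminal tag.

The most informative experiment is to spike purified GEF into lysate and repeat the pull-down, following it by its tag, alongside GEF in buffer and control beads. If the endogenous GEF binds and yours doesn't, suspect your prep, check it by gel filtration and an exchange assay, and try mammalian expression. If lysate rescues binding, it's supplying a partner or a modification. Losing binding after lambda phosphatase treatment points to phosphorylation, while mass spectrometry of the pull-down will suggest bridges to add back.

Your faint signal could also be weak direct binding if it exceeds the control beads, since the native GEF may gain avidity in larger assemblies. Titrate purified GEF from 1 to 20 µM with quick washes, or measure depletion from the supernatant using excess Shank3.

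I'd only call it indirect once an added third protein restores binding. Until then, say they associate in brain lysate.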